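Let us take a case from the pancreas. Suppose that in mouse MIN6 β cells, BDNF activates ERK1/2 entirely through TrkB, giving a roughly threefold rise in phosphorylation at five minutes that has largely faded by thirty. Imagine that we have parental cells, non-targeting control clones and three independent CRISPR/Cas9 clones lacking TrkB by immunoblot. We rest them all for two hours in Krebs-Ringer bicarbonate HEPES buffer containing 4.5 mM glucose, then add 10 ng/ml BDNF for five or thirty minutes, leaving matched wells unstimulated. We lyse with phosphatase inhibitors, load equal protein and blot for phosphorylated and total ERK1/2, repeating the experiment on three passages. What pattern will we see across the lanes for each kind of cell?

Each knockout line descends from a single edited cell, and MIN6 cells vary from clone to clone, so we might wonder whether a flat response could reflect a damaged ERK pathway. For that to mislead us, however, three independent clones would each need such a defect while the non-targeting clones, which went through the same Cas9 exposure and cloning, escaped it. A shared guide could produce a shared off-target edit, but it would have to disable signalling through a cascade that these cells also use to grow. That is unlikely, and since BDNF acts here entirely through TrkB, losing the receptor is already enough to remove the response.

In the parental lanes, we will therefore see a modest phospho-ERK1/2 doublet at 44 and 42 kDa without stimulation, kept low by the two-hour rest in low glucose. It will be roughly three times as strong at five minutes and back near baseline at thirty. The non-targeting clones will show the same rise and fall, with some variation in peak height. In all three knockout clones, the five- and thirty-minute lanes will look like their matched unstimulated lanes. Basal phosphorylation will remain, since other inputs sustain it, and may differ a little between clones.

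Total ERK1/2 will stay steady across treatments. When we plot phosphorylated over total ERK for the three passages, relative to each line's own baseline, the controls will peak near three and the knockouts will stay near one.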